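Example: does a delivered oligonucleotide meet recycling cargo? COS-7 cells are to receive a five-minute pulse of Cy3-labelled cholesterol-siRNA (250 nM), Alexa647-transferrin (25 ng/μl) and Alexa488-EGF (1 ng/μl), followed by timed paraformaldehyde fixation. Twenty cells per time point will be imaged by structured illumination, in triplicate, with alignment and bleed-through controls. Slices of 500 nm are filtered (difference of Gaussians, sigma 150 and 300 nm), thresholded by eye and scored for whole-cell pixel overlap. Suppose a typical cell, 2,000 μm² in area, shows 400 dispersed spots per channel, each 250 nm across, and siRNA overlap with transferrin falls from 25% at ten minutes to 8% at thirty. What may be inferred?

The first thing I would check is how much overlap unrelated spots would give. A 250 nm spot covers about 0.05 μm², so 400 cover about 20 μm², or 1% of the cell. Roughly 1% of siRNA pixels would therefore land on transferrin by chance. If filtering and thresholding widened the spots to 350 nm, and they occupied only half the cell, that would still be only about 4%. To explain 25%, transferrin would have to cover a quarter of the available area, which these dispersed spots do not approach.

Would that background be the same at both times? Endosomes gather near the nucleus as they mature, and thresholds set by eye tend to drop as signal fades. Both would tend to raise chance overlap at thirty minutes, so they make the residual 8% less secure but are unlikely to create the decline.

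The marker itself also changes. Much of a transferrin pulse leaves the cell within half an hour, so overlap can fall through loss of label as well as through separation into different vesicles. If the count stays near 400 spots at both times, a shrinking transferrin mask is not the explanation, although transferrin can still have drained from endosomes in which the siRNA remains. Your existing images will show how its spot count and intensity change.

You can infer that the siRNA really does meet recycling cargo early, most likely in early sorting endosomes, and has largely parted from it by thirty minutes. On the stated geometry, overlap falls from about 25 times chance to about eight times chance. The likeliest explanation is that transferrin recycles while the siRNA stays behind, and sustained overlap in your EGF channel would support its continuing towards late endosomes.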